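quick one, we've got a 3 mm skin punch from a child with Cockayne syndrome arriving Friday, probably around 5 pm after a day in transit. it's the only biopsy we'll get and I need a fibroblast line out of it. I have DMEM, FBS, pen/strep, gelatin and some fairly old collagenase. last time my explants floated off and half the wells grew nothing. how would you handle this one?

I'd set up explants under glass coverslips on Friday evening and skip the old collagenase, which is an unnecessary gamble with your only biopsy. Ask the sender to ship it in sterile medium, never frozen or in formalin.

Beforehand, sterilise the coverslips, coat three or four 35 mm dishes with 0.1% gelatin for 30 minutes, and make DMEM with 20% FBS and pen/strep. Separate dishes mean one contamination can't take everything.

Wash the tissue three times, trim the fat, and cut it into 10 to 12 pieces with a fresh scalpel, keeping it wet. Put three per dish, dermis down, and gently press a coverslip on top, anchored with sterile silicone grease if available. Slowly add 1.5 to 2 ml of medium. Without coverslips, let the pieces stick for 5 to 10 minutes, add about 0.8 ml, and top up over the weekend.

Leave coverslipped dishes untouched until Monday, then feed gently every three days. Keratinocytes often appear first, with fibroblasts following in one to three weeks. Cockayne cells may be slower, so allow five to six weeks, and pin any floaters down in a new dish. They are also UV sensitive, so keep them well away from germicidal lamps.

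Passage when outgrowths are dense, refeed the explants for a second crop, test for mycoplasma, and freeze several vials by passage two or three.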